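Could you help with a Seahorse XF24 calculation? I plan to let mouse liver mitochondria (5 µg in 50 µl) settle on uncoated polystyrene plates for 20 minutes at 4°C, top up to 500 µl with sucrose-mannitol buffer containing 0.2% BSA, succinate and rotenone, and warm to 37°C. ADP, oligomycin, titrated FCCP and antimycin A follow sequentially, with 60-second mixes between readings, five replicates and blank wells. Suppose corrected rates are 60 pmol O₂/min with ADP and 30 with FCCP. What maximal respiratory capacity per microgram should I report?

The arithmetic gives 30/5 = 6 pmol O₂/min/µg with FCCP and 12 with ADP, but dividing by 5 µg assumes that all the mitochondria sit in the few microlitres enclosed beneath the probe.

Gravity won't get them there. A mitochondrion under a micrometre across sinks roughly tens of micrometres in 20 minutes in cold buffer, whereas 50 µl stands nearly 2 mm deep. Most will still be suspended when you top up and will disperse through the 500 µl, largely outside the measuring chamber. That could lower the rate around tenfold. It also fits your numbers, since 5 µg of healthy liver mitochondria on succinate and ADP should consume several hundred pmol/min or more.

Mixing could also dislodge the few that have loosely attached, lowering later readings. This might help explain why FCCP gives only half the ADP rate, when it should roughly match or exceed it. About half would have to leave between those readings, which is plausible without a spin, although deterioration during the run or excess FCCP could look the same. Gentler mixing wouldn't recover the majority that never reached the bottom.

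I wouldn't report a maximal capacity from these rates, because both 6 and 12 are likely to be severe underestimates and the amount of protein measured is unknown. Instead, centrifuge the plate with the 50 µl at about 2,000 × g for 20 minutes at 4°C in a swinging-bucket rotor. Top up gently, and check under a microscope for an even layer before and after the run. Recheck the FCCP titration under those conditions, then divide the peak FCCP rate, minus the antimycin A rate, by the protein loaded.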